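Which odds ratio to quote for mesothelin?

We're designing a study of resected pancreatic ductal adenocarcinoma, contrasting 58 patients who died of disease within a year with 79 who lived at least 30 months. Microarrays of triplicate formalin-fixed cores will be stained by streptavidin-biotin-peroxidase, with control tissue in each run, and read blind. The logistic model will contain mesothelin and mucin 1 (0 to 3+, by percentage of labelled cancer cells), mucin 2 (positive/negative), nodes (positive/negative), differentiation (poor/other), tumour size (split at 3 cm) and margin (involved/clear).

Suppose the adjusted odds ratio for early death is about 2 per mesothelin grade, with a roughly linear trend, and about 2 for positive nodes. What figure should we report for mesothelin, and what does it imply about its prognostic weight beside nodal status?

Your two odds ratios describe different steps: one mesothelin grade, and the whole contrast between negative and positive nodes. A per-grade coefficient relies on roughly equal increments in log odds, which your linear trend supports.

I did wonder whether four tiers flatter mesothelin beside binary nodal status. Collapsing node counts loses information, but grading cannot itself create an association, and the linear term fits just one parameter, as nodes do. If your grades are reasonably evenly filled, splitting them into 0–1+ and 2–3+ would still give an odds ratio of roughly 4. Unrecorded nodal burden would have to track mesothelin very closely to explain that away, which seems unlikely.

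The staining also carries assumptions. Tissue arrays work best in cellular, uniform tumours, and biotin detection needs low endogenous background, whereas pancreatic cancers are stroma-rich and neighbouring tissue can contain biotin. Triplicate cores and scoring only cancer cells address much of this. Remaining errors would more likely blur the gradient than produce it.

I would report an adjusted odds ratio of about 2 per grade, with its confidence interval, and add that this implies about 4 across two grades and 8 for 3+ versus 0. Cube the confidence limits for that last figure, and give the numbers in each grade. One grade carries about the same weight as node positivity, so mesothelin's full range spans a larger difference in odds than positive versus negative nodes. These figures describe death within a year versus survival to at least 30 months, so don't present them as relative risks for all resected patients.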